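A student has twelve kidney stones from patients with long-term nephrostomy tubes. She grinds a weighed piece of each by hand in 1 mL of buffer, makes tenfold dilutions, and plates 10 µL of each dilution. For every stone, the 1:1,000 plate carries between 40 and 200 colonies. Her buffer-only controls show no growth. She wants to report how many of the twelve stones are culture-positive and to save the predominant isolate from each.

The telling detail is that every stone still gives dozens of colonies after a thousandfold dilution.

Question 1. How far are these suspensions above the detection limit?

Answer. CFU/mL equals colonies multiplied by 100 and by the dilution factor, which gives 4 million to 20 million CFU/mL. One colony on an undiluted plate represents 100 CFU/mL, so even the lowest count is 40,000 times the limit.

Question 2. When can hand grinding change whether a stone tests positive?

Answer. It can do so when survivors are scarce, as often happens after antibiotics. If only a colony or two is expected, leaving cells inside coarse fragments can produce an empty plate. One brief bead-beating cycle is preferred for such stones because it appears to release more organisms than it kills.

Question 3. Should she reprocess her stones before reporting?

Answer. She should not, because she has no negative or borderline cultures for better release to rescue. With clean controls, she can report twelve positives out of twelve, state her grinding method, and purify and store each predominant isolate.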